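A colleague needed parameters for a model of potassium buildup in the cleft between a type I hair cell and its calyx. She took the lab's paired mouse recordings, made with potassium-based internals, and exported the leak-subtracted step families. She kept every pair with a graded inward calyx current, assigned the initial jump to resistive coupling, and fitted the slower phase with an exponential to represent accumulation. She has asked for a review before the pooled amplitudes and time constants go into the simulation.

Selecting pairs by their calyx response is customary, but it also admits recordings in which the hair cell was lost. A K+-filled pipette with a failed seal can pass tens of nanoamperes and eject K+ onto the calyx, generating both fitted components. The model would then partly describe an electrode. She should reassess each block, relying chiefly on the first three steps.

1. Reopen the unsubtracted presynaptic traces and divide holding voltage by holding current. Usable seals exceed roughly 100 MΩ. Around 10 MΩ suggests an open pipette.
2. Inspect ±10 mV steps around −100 mV for membrane capacity transients. After seal loss they disappear, and current rises as quickly as the filter permits.
3. Plot presynaptic current against offset-corrected voltage. Require nonlinear activation and tails, and reject straight lines through the origin. Neither large conductance nor a slow creep during big steps settles the matter.
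4. Compare calyx jumps at onset and offset. Artifacts are symmetric, while genuine responses from hyperpolarized potentials build gradually, fall abruptly, and decay in several phases.
5. Fit the calyx's slow relaxation after its own +10 mV step. Agreement with the evoked time constant within about 10% supports artifact.
6. Remove failed blocks and any lacking a presynaptic record. The cutoffs rest on limited evidence, so she should also see whether dropping borderline blocks changes her parameters.
7. Test for accumulation in intact pairs. Using end-of-step (ss) and immediate tail values, with voltages corrected for series resistance, calculate G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G. Erev should depolarize as outward current grows.
8. Seek independent support. In separate pairs, 15 mM 4-aminopyridine plus 30 mM TEA in the hair cell pipette should nearly abolish both cells' evoked currents. Calyx action currents mirrored without delay in the hair cell support fast coupling.

She can then refit the surviving blocks for the simulation.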